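This method tests whether a gene keeps patient-derived H3K27M glioma spheres stem-like during serum-induced differentiation. Stopping after a week or two can make an all-or-none difference look small, because controls and knockouts both lose their spheres and attach. In the pontine line DIPG-XIII, controls regrow floating spheres after two to three weeks of increased death, whereas cells lacking the transcription factor ASCL1 or the K27M histone do not.

In this line, ASCL1 and K27M keep some cells in a progenitor state despite serum, although neither is needed to form spheres in stem medium. Regrowth reflects a reversible state rather than a rare genetic subclone. Missing spheres do not tell you whether the knockout's progenitors differentiated, died or stopped dividing.

Use cells never exposed to serum as a precaution, since serum-selected spheres re-form within days of re-exposure. One way to set up is to seed 1 million dissociated cells per T25 flask in high-glucose DMEM/F-12 with 10% fetal bovine serum. Keep parallel cultures in stem medium to reveal general growth defects, and retain floating cells when feeding.

Continue through the die-off and count spheres at about weeks four to five. Look weekly, since the difference can show sooner: in the thalamic line BT245, controls separate from ASCL1 knockouts by about three weeks. One way to count is to average 10 random fields under a 4x or 10x objective, then multiply by flask area divided by field area.

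When measuring RNA or protein, harvest spheres and adherent cells separately and check the target in each. By about ten weeks, adherent DIPG-XIII controls have almost no ASCL1 and resemble knockouts in gene expression, so discarding the spheres hides most of the difference. These adherent controls still resume rapid growth in stem medium, whereas knockouts recover late or never, so replate them before concluding that they are equivalent. To test specificity, restore a guide-resistant copy of the gene, bearing in mind that rescue can be partial.

Regrowth depends on ASCL1 in both lines, but some pediatric glioma lines may never regrow spheres. If controls have none by about ten weeks, change assay. A short exposure is appropriate for early RNA and chromatin changes, which appear within about three days in DIPG-XIII. With other genes, other differentiation cues or fresh tumor cells, follow a few flasks before committing to a large experiment. By default, keep cultures in serum through the die-off and count spheres at four to five weeks.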